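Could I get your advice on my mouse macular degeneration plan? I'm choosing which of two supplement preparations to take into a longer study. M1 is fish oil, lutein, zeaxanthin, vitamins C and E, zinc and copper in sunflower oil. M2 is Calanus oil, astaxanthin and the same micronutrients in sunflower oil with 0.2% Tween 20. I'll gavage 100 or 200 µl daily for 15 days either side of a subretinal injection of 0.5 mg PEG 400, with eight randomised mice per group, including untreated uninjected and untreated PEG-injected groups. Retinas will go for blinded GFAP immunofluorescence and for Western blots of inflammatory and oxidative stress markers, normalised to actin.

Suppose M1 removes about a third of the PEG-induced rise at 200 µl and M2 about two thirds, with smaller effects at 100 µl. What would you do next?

With no vehicle-only group, the first question is whether the carrier could be supplying the apparent protection. A 200 µl dose of oil provides roughly 1.6 kcal, perhaps a tenth to a seventh of a mouse's daily intake, along with some vitamin E, so a small effect is possible and would also scale with volume. However, linoleate-rich sunflower oil is an unlikely strong retinal protectant, and both preparations share the oil base and gavage handling at matched volumes. These could shift both results somewhat against untreated mice, but would hardly make one preparation twice as effective as the other.

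Tween 20 deserves separate thought because only M2 contains it. At 0.2%, the higher dose delivers about 0.4 mg daily, or roughly 15 to 20 mg/kg. Oral polysorbate is largely hydrolysed in the gut and little is absorbed intact, so it is implausible that this amount would itself remove an extra third of the retinal response. It might modestly improve carotenoid absorption, but that would be a legitimate advantage of M2, since the choice is between complete preparations. The result simply would not establish that Calanus oil or astaxanthin is responsible.

The sensible next step is therefore to take M2 into the longer study at 200 µl, with its formulation unchanged, provided body weight and stools were normal at that dose. Greater suppression of the markers, increasing with dose, is a reasonable basis for selection, and the screen need not be repeated first. The longer study should include a PEG-injected group given sunflower oil with 0.2% Tween 20 to measure the benefit over the carrier. It should also add outer nuclear layer thickness, RPE integrity and electroretinography, to establish whether the reduced gliosis and inflammation translate into preserved photoreceptors and function.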